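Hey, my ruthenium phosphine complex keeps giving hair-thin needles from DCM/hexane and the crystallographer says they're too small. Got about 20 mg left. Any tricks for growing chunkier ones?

I'd change the solvent pair and slow things down, starting with vapour diffusion of ether into a 1,2-dichloroethane or chloroform solution. Hair-thin needles usually mean fast growth along one direction, and a different solvent can change the habit or give a chunkier solvate.

Split your material into 2 to 3 mg lots and keep about half in reserve. Dissolve each in roughly 0.3 to 0.5 mL, filter through a glass-fibre plug into a clean small vial, and stand that inside a capped larger vial holding 2 to 3 mL of antisolvent. Alongside the ether trial, try pentane into toluene or THF, and methanol into DCM if the complex tolerates alcohols. Aromatic solvents are especially worth a go with aryl phosphines because they often pack into the lattice. Skip acetonitrile and DMSO, which can coordinate, and avoid chloroform if it's a hydride. Use degassed solvents under nitrogen if it's air-sensitive.

Leave the vials somewhere dark and still for a week. If you get a mat of needles overnight, halve the concentration or slow the diffusion by covering the inner vial with foil with one pinhole. If nothing appears, move them to the fridge and then the freezer. You can also put one or two of your best needles into a just-saturated solution as seeds, or cycle a vial between fridge and room temperature daily so the finest needles dissolve and feed the thicker ones.

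If the complex is cationic, swapping the counterion for PF₆ or BPh₄ often does more than any solvent change. Failed trials can be pumped down and reused, though check the phosphorus NMR first, since phosphine oxide can build up.

Keep any crystals in their mother liquor until mounting, because solvates can crumble within minutes. And save a few of the current needles: a microfocus copper source or synchrotron can often manage 10 to 20 µm, and electron diffraction works on much thinner ones.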